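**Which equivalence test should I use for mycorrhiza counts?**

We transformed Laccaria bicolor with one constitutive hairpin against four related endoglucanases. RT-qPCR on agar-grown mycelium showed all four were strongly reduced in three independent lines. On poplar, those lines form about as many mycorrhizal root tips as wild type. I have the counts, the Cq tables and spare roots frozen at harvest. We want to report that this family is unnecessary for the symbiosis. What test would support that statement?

**Best answer**

No test supports it until you show silencing in poplar. Even under a constitutive hairpin, genes silenced on agar can recover or exceed wild-type levels in a host.

Run RT-qPCR on your frozen mycorrhizas for each endoglucanase, using primers outside the hairpin fragments. Subtract the mean Cq of stable, fungus-specific references, then subtract the corresponding difference for wild-type mycorrhizas from that harvest. This gives ΔΔCq, and relative expression is 2^(−ΔΔCq) at near-100% efficiency.

Test equivalence using lines where all four stay low. Otherwise, limit your statement to the genes that do.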